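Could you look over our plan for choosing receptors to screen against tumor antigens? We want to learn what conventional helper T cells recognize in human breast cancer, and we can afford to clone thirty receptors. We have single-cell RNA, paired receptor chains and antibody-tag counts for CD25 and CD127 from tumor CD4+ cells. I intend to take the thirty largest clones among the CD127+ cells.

Split those cells by CD25 before ranking anything. In breast tumors, CD25+ cells can retain CD127 yet resemble activated regulatory T cells (Tregs) and share their clones, so your helper panel could include Treg receptors.

Tabulate each clone across CD25-negative, CD25+CD127+ and CD25+CD127-low cells. Evidence for this pattern is sparse, so compare FOXP3, CTLA4, CCR8 and LAYN across those groups in each patient. Choose your thirty from clones lacking that program and expressing CD40LG, TCF7 and ANXA1. List clones confined to Treg-like cells separately, however bright their CD127.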